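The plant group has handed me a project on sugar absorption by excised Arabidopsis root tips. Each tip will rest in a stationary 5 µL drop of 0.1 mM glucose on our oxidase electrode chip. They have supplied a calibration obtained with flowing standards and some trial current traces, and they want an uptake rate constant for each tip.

Nothing flushes these five microliters, so the peroxide my electrode detects may pile up and mask absorption. I'll check using root-free drops and an enzyme-free electrode. Accurate blanks and little peroxide would let me use their calibration.

If buildup is appreciable, I'll measure peroxide's clearance constant, kP, without glucose or flow. Then I'll record for hours and fit I·V/V0 = a·exp(−kP·t) + c·exp(−kt), where I is background-subtracted current and V/V0 is the volume fraction left. Each tip's constant is roughly k − S/(F·V0), with S the calibration slope and F Faraday's constant.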